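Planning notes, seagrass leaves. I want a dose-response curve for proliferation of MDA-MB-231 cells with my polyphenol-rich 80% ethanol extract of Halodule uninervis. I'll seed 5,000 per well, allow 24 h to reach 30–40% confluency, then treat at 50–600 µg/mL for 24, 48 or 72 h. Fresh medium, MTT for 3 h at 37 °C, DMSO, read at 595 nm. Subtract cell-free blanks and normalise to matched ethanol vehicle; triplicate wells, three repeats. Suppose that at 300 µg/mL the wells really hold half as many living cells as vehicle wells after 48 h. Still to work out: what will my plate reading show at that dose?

MTT reports the total reducing activity in a well, so what matters is whether each surviving treated cell makes about as much formazan as a vehicle cell. With a polyphenol-rich extract, the first concern is direct chemical reduction of MTT, which would make treated wells look too healthy. That can be large when extract and MTT are incubated together, but you replace the medium first. The residue is unlikely to rival the signal from thousands of cells, and cell-free blanks given the same extract and medium change will account for material left on the plastic.

The extract could also inhibit the dehydrogenases that reduce MTT, lowering the signal without removing cells. To turn a true 50% into 25%, it would have to halve the activity of every survivor throughout three hours in fresh medium. MTT reduction draws on several enzymes and the general supply of NADH and NADPH, and nothing here points to such strong, persistent inhibition. A 10–20% change in activity per cell is more plausible, and would move your result by only five to ten percentage points.

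Finally, the vehicle wells could become crowded enough to make less formazan per cell. Starting at 30–40% confluency, with a doubling time of roughly 30 hours, they will be approaching confluence at 48 hours. That might nudge the treated percentage upwards, but it is more of a concern for your 72-hour plates.

At 300 µg/mL and 48 hours, expect a blank-corrected absorbance of about half the matched vehicle value, roughly 40–60%. If vehicle reads 0.8, for example, treated wells should read near 0.4, placing that dose close to your 48-hour IC50. The reading will fairly reflect fewer living cells, although it will not distinguish slower division from cell death.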